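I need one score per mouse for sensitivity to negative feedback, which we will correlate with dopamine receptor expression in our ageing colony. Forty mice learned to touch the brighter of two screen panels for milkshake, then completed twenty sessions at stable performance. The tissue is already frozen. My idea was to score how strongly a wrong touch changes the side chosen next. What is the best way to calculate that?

Calculate it within engaged trials. Mice that temporarily stop looking and favour one panel generate strings of errors, which can flip a pooled score from switching to repeating. Your receptor correlation could then reflect time spent disengaged.

Fit a GLM-HMM (hidden states with separate logistic choice rules) using brightness difference and bias. Compare one to four states on withheld sessions, initialising repeatedly. Select trials with over 0.8 posterior probability of a state showing steep brightness dependence and few easy errors.

On those, fit logit P(right) = session bias + brightness terms + Σ(a_k·win_k + b_k·err_k) across seven original lags. The predictors code earlier rewarded and wrong choices as right +1, left −1, otherwise zero. Your score is b_1, negative for switching. Carry its uncertainty into the correlation.

Compare pooled and disengaged fits too. Contamination appears as positive error weights that hardly shrink with lag and repetition that strengthens as errors accumulate.

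Evidence for reversal is narrow, and selection alone can mimic switching, so test the whole pipeline on simulated state-switching mice lacking history effects.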